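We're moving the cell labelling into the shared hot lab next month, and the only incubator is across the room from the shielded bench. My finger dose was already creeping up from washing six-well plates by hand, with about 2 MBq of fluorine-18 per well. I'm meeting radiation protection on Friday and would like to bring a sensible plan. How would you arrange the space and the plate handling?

I'd keep the labelled plates at the shielded bench and stop holding them during washes. Ask for a mini incubator or a 37°C plate warmer behind the shielding. For uptakes of about an hour, a lidded plate in medium buffered for air with 20 to 25 mM HEPES usually works well, though you should compare uptake once against your current method. If you need the shared incubator, use a closed, lined box in a shielded carrier on a trolley, and agree a clear route and a labelled, shielded space inside.

Washing is probably where you can save most finger dose. A 12 MBq plate gives only about 20 µSv/h from photons at 30 cm, but the rate climbs steeply near contact, and positrons add skin dose above open wells. Seat the plate in a tilted acrylic holder with a handle, since a few millimetres of plastic stops the positrons. Aspirate with a long wand into a shielded trap with an inline filter, and add washes with a repeating dispenser. Remove the hot medium from all six wells first, because it holds most of the activity.

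Arrange the stock pot, warmer, washing position and waste in working order on a spill tray, so you never reach over a source. Use an L-block rated for 511 keV and 50 mm lead bricks, checking the bench's load limit and who works behind or beside it. The stock may contribute more dose than the plates, so handle it with tongs and a tungsten syringe shield, or request it prediluted. Keep a contamination monitor within reach.

Also test whether you need 2 MBq. Around 0.1 to 0.2 MBq per well is usually ample for gamma counting, although metabolite analysis may need the full amount.

On Friday, bring a floor sketch, your dose records, activity per session, session frequency and a spill plan. Ask for fingertip monitoring on both hands, since rings can underestimate that dose severalfold, and propose a timed dry run with dye and a review after the first month.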